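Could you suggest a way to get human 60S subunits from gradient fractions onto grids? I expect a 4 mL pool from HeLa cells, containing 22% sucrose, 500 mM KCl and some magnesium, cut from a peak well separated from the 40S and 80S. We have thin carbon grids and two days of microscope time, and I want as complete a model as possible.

Contamination with other ribosomal species needn't trouble you with so clean a peak. Think instead about what the change of buffer takes away. An ingredient added for separation can also keep a complex intact, possibly by protecting it where it meets a filter or the air.

Your gradient's sucrose is such an ingredient. It is tempting to remove it all for contrast, but free 60S subunits can then clump, and with only a trace left their outer rRNA can be disordered around an excellent core. Your model would come out incomplete, carbon notwithstanding.

Keep about 12% sucrose while concentrating and 1.2% on the grid. Add 20 mL of 10% sucrose, 20 mM KCl, 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT to your pool. Ultrafilter to about 2 µM, then dilute tenfold into sucrose-free grid buffer before plunging. Should the edges still be missing, try more sucrose before omitting them as flexible.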